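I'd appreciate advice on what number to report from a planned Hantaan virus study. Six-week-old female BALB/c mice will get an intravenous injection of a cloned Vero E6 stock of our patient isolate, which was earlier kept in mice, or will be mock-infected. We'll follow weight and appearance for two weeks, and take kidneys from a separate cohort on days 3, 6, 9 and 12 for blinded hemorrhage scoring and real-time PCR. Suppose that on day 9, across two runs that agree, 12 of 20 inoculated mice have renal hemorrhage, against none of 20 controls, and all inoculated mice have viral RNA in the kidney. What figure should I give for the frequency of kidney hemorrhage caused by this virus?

The arithmetic is 12 out of 20, so what I need to think about is whether the hemorrhage can fairly be attributed to the virus. Adult mice often carry hantaviruses with little disease, and this isolate has been through both mice and cell culture. Could a passenger, such as a mouse virus or mycoplasma, be responsible? Mock infection wouldn't reveal one confined to the stock, and kidney viral RNA shows that Hantaan virus is present without proving that it did the damage.

To change the answer, though, a passenger would have to persist through cloning and growth in Vero E6 cells, then produce renal hemorrhage in most recipients. Cloning makes carryover from mice much less likely, and mycoplasma would be an improbable cause of this lesion. Meanwhile, renal vascular leakage and hemorrhage are characteristic of Hantaan disease in people, viral RNA is in the affected organ, and isolates can differ in their effects on mice. Routine stock screening is sensible, but I see no positive reason to suspect a second agent.

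I also wonder about the denominator. Injection failures could dilute the frequency, but every inoculated mouse has viral RNA in the kidney, so there is no reason to exclude the eight without hemorrhage. With no lesions in controls, there is no background to subtract either. Some mice might bleed earlier or later, which simply means the figure belongs to day 9 and isn't a cumulative incidence.

I would report renal hemorrhage in 60% of inoculated mice on day 9 (12 of 20; exact 95% confidence interval about 36 to 81%), against 0 of 20 controls, pooled from two concordant runs. It is reasonable to attribute that to this virus clone, stating the dose, the intravenous route and the use of six-week-old female BALB/c mice, and giving the other days separately.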